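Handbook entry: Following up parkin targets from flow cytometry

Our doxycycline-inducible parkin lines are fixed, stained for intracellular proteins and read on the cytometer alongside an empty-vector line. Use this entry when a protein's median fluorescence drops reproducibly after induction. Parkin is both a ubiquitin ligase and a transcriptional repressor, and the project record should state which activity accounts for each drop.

Keep parkin catalytically intact and send it out of the nucleus. Cys431 mutants can lose repression along with ligase activity, making transcriptional targets look like substrates.

1. Add an N-terminal nuclear export signal (NES) to limit access to DNA. Induce this line beside wild type (WT) and empty vector (EV).
2. Confirm nuclear depletion by microscopy and fractionation, since whole-cell fluorescence hides location.
3. Adjust doxycycline until WT abundance matches the fusion's, because weak expression imitates lost function.
4. Calculate the retained effect from background-corrected medians: R = (EV − NES)/(EV − WT). Near zero supports repression. Near or above one means a cytoplasmic route suffices. Intermediate values suggest both routes or incomplete export.
5. Run RT-qPCR on every line, because the separation holds only if the fusion loses WT's mRNA repression.
6. Corroborate repression with promoter occupancy and a binding-site deletion reporter. Test degradation by co-immunoprecipitation and half-life, since location cannot prove it.

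Export also removes nuclear degradation, and tags can alter ligase activity. Supporting evidence is limited, so repeat these controls in each line.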